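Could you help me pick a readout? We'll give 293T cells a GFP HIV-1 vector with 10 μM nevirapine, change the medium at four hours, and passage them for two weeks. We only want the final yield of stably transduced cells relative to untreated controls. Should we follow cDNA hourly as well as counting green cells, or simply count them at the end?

Most people would worry about GFP from unintegrated DNA, but two weeks of division will dilute that away.

More interesting is that you lift a block inside living cells, where activity needn't return as soon as the medium is clean. After this nevirapine pulse, cDNA stays flat or climbs slowly for hours, for reasons unknown. That misleads anyone who treats washout as the moment synthesis begins.

You, however, want only the final yield. A particle that transduces late still counts, and one that never finishes is part of the loss you mean to measure. Just count at the end, by flow cytometry, with matched vector input and medium changes, and report the pulsed-to-untreated ratio. You don't need to know when synthesis restarted.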